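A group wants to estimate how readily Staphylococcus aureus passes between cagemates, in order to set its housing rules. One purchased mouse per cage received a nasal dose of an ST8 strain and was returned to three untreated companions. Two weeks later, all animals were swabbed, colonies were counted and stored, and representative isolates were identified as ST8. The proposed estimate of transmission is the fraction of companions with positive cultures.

Let t be the fraction of companions carrying the inoculated strain, and r the fraction carrying only a resident ST8 strain from the supplier. MLST reads seven conserved genes and scores both alike, so the observed fraction is p = t + r. Residents may exclude the inoculum even from donors. Thus p = 1 is compatible with t = 0.

No dependable general value exists for r, so it must be measured with something that varies within ST8. Sequence spa from stored colonies and the stock. Treat mismatches as other strains and, because baseline status is unknown, confirm matches by whole-genome comparison.

A mouse may carry both strains. If the inoculum has frequency f, then n random colonies all miss it with probability (1 − f)^n. For 95% detection, n ≥ ln(0.05)/ln(1 − f), giving 14 when f = 0.2.

Estimate transmission as the fraction of companions with confirmed inoculum in cages whose donor was confirmed colonized, treating cages with residents separately. In future, push r toward zero by screening each shipment's noses and feces beforehand, and check it with sham cages.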